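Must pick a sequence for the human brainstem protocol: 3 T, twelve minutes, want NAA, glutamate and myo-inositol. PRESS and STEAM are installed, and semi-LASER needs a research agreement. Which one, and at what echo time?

I'd use PRESS at TE 30 ms. It's ready now, gives about twice STEAM's signal, which matters in a small, deep voxel, and a short echo preserves myo-inositol and glutamate. Expect NAA and myo-inositol to be the most reliable, and plan to report glutamate plus glutamine, since brainstem linewidths often prevent clean separation.

Start with a voxel of about 15 × 15 × 15 mm in the pons, TR 2 s and 256 averages, which takes about eight and a half minutes. That leaves time for shimming and eight unsuppressed water scans. Aim for a water linewidth under about 10 Hz, add saturation bands, and save individual averages for frequency and phase correction. Fit with a matched basis set that includes macromolecules.

Semi-LASER at about TE 30 ms is technically better because it has much less chemical shift displacement and tolerates uneven transmit fields. Choose it if the agreement can be in place before your first participant, especially for a multisite study or if glutamate is the primary outcome. Just don't switch midway. STEAM at TE 20 ms or less is worth the signal loss mainly if PRESS displacement proves unacceptable or you expect T2 differences between groups.

Before fixing the protocol, scan two or three volunteers twice, saving voxel screenshots so everyone places it the same way.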